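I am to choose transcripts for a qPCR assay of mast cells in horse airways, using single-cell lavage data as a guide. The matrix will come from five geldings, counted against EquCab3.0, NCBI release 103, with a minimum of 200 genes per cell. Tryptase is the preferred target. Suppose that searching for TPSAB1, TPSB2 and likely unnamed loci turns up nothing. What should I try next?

All of those attempts are searches of labels, so their failure would tell me little about the RNA. If an annotation has attached an unrelated symbol to a gene, the counts can be abundant and still invisible to anyone asking for the proper name. Relaxing filters or sequencing deeper would only add counts to a row I was ignoring.

For this horse reference there is a particular suspect, because tryptase appears to have been entered as RET. I could end up discarding an excellent target. Worse, I could pick RET as a promising substitute and order primers against the real kinase, which would measure something else entirely.

So my next move will be to find the mast cells without tryptase, using MS4A2, FCER1A, LTC4S, HPGDS and GATA2. I'll order their markers by fold change and read down for names that don't belong, checking RET first. Then I'll pull its protein from the very reference used for counting. About 1,100 residues would fit the kinase, and about 275 would fit tryptase. Alignment with human tryptases should show high homology and an intact catalytic triad. If so, I'll design primers from that transcript and record the target as "tryptase (annotated as RET)", without claiming to know whether it is TPSAB1 or TPSB2.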